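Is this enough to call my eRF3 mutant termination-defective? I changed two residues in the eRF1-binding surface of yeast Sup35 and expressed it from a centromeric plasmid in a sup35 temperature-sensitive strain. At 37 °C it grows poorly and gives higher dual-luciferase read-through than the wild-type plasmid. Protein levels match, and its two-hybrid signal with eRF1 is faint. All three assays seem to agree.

Your growth and luciferase results could share one bias. Inactivated chromosomal Sup35 may stay bound to eRF1, excluding a weak binder that would work adequately alone. Matching levels do not prevent this, and variants with faint two-hybrid signals can support good growth.

The decisive test is to take the resident protein away. Shuffle your constructs into a sup35 deletion strain, or shut off the chromosomal gene with a doxycycline-repressible promoter. Verify its absence with a blot that tells the two proteins apart. Ideally, add a partly defective mutant with normal binding, which should be indifferent to the host.

Then repeat both assays, including at 37 °C. Calculate percent read-through as 100 × (stop firefly/Renilla)/(sense firefly/Renilla). Selective recovery of your mutant suggests competition, which restoring the temperature-sensitive protein can test. A lasting defect justifies your label.

With self-associating proteins, good complementation needs this test too, because mixed assemblies can mask faults. The evidence is limited and points both ways, so check your own constructs. Meanwhile, report poor complementation in this background, with competition as a possible cause.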